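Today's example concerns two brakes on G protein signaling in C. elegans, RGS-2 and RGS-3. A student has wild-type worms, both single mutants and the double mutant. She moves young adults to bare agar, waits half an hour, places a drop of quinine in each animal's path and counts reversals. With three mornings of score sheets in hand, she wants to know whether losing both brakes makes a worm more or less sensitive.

Her equal waits sound fair, but they can give her the wrong direction. These mutants first look defective and later hypersensitive, and the switch depends on genotype. Expect it around 30 minutes off food in the singles and 45 to 60 in the double. The likely reason is that excess signaling reduces output from the ASH sensory neurons until food deprivation dampens it, which should take longer with both brakes gone. That account of the delay is untested, and the timings rest on limited evidence.

So she must measure them. She should test all four genotypes at 10, 30, 45 and 60 minutes, using separate worms each time, with buffer, 1 mM quinine to reveal hypersensitivity and 10 mM to reveal failure. She scores reversals within four seconds in at least 40 animals per condition across three days.

Then she subtracts the wild-type fraction responding at each dose and time, plots the differences and tests for a genotype-by-time interaction. If a curve is still climbing, she waits longer. Only whole curves answer her question.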